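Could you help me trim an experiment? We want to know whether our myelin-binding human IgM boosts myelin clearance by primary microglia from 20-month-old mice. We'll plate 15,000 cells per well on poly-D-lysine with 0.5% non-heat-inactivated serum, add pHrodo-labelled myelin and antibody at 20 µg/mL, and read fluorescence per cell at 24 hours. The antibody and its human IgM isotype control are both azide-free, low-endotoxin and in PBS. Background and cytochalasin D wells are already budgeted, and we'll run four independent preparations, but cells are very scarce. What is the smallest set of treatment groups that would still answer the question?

The tempting minimum is two groups, myelin with your antibody and myelin with the isotype control. Both reagents are azide-free, low in endotoxin and in PBS, so formulation is unlikely to create a difference and needs no separate arm. What matters is whether those two groups would be interpretable however they came out.

Suppose they gave equal fluorescence. Your antibody might be inactive, or both IgMs might have increased uptake. The second possibility is credible here because unheated serum can supply complement, microglia make complement components themselves, and a control IgM can be polyreactive enough to bind lipid-rich debris. At 0.5% serum the effect may be small, but you cannot assume it is zero. Conversely, an isotype that depressed uptake would make an inactive antibody look helpful. Background and cytochalasin D wells cannot settle either case, since neither measures normal uptake without IgM. That requires myelin with PBS alone.

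Could extra fluorescence merely reflect myelin clumped onto the cell surface by a pentameric antibody? The weak emission of pHrodo at neutral pH limits that, and your cytochalasin wells already help identify signal that does not depend on engulfment. A heat-inactivated serum arm would explore mechanism, which can wait until you have an effect to explain.

Aged microglia also carry autofluorescent lipofuscin and may engulf poorly. Your background wells cover the former, while the PBS group compared with cytochalasin will show whether the cells are taking up myelin at all. I would therefore spend none of them on a separate stimulant, and young microglia are unnecessary for a question confined to old ones.

Run three groups, all with labelled myelin and the same serum: PBS vehicle, isotype IgM at 20 µg/mL and your antibody at 20 µg/mL. Include all three in each of the four preparations and compare them within preparation, giving up replicate wells before giving up the vehicle. I am confident this is the smallest set that answers your question.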